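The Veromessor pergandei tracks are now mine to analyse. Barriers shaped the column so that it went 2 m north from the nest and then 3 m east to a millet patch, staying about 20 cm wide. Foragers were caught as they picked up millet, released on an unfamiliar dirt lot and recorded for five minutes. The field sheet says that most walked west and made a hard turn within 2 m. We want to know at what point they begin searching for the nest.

It would be easy to mark the hard turn and discard the rest. But their way home goes west and then south, and these ants can make that switch without trail odour or familiar surroundings. A switch at 40–80% of this outer leg would fall around 1.2–2.4 m, so the short runs exclude nothing. What I chiefly need to learn is whether they go south next.

I'll begin with geometry. The inbound bearings are 270° and 180°, and ±arctan(half-width/length) gives tolerances of about ±2° and ±3°. With release at (0, 0), the fictive bend is at (−3, 0) and the nest at (−3, −2).

Next I'll segment whole paths at turns beyond 60° that are kept up for at least 20 cm, resetting the origin for each heading. Every successive segment gets a Rayleigh test, Z = nr², where n is my ant count and r the mean resultant length. For those with direction, I'll set the mean's 95% confidence interval beside the bearings of the legs, bend, nest and release point. South supports retracing, east suggests backtracking, and anything unmatched goes down as unexplained. If segment two points south and segment three scatters, I'll place search at the second turn, allowing that a small sample can miss direction.

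They might also be cutting straight home. I'll calculate atan2(eastward offset, northward offset) from each turn to the fictive nest, then run a paired circular test against observed headings. Early turns help here, since from (−1.5, 0) the nest lies at about 217°, well away from south.

Naming the trigger would take two controls before release. I'd carry some ants from the millet to the bend for 20 seconds, and have others walk the first 1.5 m homeward twice. If only the walkers switch, path-integration state is implicated.

Few colonies have been examined this way, so I'd like to repeat it with another. Separate memories for each leg would still be an inference.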